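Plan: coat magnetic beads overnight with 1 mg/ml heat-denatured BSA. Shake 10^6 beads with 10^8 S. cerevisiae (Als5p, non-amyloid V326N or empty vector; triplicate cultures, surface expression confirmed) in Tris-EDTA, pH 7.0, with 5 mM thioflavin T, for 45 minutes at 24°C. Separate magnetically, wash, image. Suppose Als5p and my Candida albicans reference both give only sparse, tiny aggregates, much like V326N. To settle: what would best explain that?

The telling result is that your C. albicans reference fails too. Poor Als5p display would not explain that, and you have confirmed expression, so I would look at what the tubes share.

Badly coated beads could reduce binding in every strain. However, overnight coating with denatured BSA should give a good Als ligand, and your buffer, temperature and timing are reasonable. If V326N still binds beads better than empty vector, the coating is working.

The thioflavin T is a much bigger concern. Staining needs roughly micromolar to tens of micromolar dye, so 5 mM is at least a hundredfold more, and it is present while aggregates form. At that level it can occupy and perturb the amyloid-like contacts that cluster Als proteins and hold cells together. Initial ligand binding can persist while aggregate growth fails, which is just what V326N looks like.

The best explanation is that the thioflavin T is inhibiting amyloid-dependent aggregation in both Als5p cells and C. albicans. Run a dye-free condition alongside a titration up to 5 mM. I expect large aggregates to return in both strains at zero or low dye, with V326N staying poor. For imaging, aggregate first and then stain at about 1 µM.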